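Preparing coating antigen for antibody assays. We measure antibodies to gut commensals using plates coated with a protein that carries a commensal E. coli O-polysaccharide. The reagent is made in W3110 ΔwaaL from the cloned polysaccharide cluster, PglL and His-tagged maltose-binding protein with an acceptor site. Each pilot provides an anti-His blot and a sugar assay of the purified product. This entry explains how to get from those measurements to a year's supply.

The usual approach is to scale up the pilot, which assumes the host is a clean background. However, K-12 strains retain O-antigen genes despite making no O-antigen, and these can suppress foreign glycosylation even without waaL.

1. Measure conversion first, because some systems already work well. On an unsaturated blot, calculate G/(G+U), where G is the whole ladder and U the unmodified band, both background-corrected.
2. Verify the ladder with glycan-specific serum and a no-PglL control, so that you count only conjugate.
3. Immunostain a ligase-positive host carrying the cluster to confirm that the glycan is made.
4. If conversion is low, try deleting wbbH through wbbL by Lambda Red before tuning induction. Keep wecA and any enzyme your pathway borrows. The gain can be around tenfold for PglL with Klebsiella O2 glycan, but is uncertain for ours.
5. Compare both hosts with identical plasmids and induction. Include purified conjugate sugar per litre, because lower carrier expression alone can raise the fraction.
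6. Calculate culture volume from the chosen host's pilot, since yields differ between hosts.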